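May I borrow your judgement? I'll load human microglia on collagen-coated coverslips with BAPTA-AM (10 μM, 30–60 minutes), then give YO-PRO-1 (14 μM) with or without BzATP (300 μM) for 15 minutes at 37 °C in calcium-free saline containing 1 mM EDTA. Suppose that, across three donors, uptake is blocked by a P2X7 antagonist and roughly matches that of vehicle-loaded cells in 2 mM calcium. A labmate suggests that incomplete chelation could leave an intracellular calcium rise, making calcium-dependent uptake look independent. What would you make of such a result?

Your labmate's concern depends on where the calcium would come from. With no added calcium and 1 mM EDTA, free extracellular calcium should be at or below resting cytosolic levels, so opening P2X7 supplies essentially none. That leaves internal stores, which BzATP might release through P2Y receptors. Stores are finite, though, and AM loading typically concentrates BAPTA well above the bath concentration, to roughly hundreds of micromolar or more. Any surviving rise should be small and brief beside the sustained influx in 2 mM calcium. To explain your result, that remnant would have to drive nearly full uptake, which is unlikely. A calcium indicator run under the same conditions could document this, but your interpretation needn't wait for it.

The comparison is a little less exact than it looks, because removing calcium and magnesium relieves divalent inhibition of P2X7 and increases free BzATP. Stronger activation could therefore offset a partial contribution from calcium. At 300 μM you are already driving the human receptor hard, and extra activation would not rescue a process that strictly needed calcium. EDTA could also loosen cells from collagen or increase basal leak, but your no-BzATP coverslips measure that leak, and antagonist block ties the extra uptake to P2X7.

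I would read the result as good evidence that P2X7-mediated YO-PRO-1 uptake in these microglia requires neither extracellular calcium nor a substantial cytosolic calcium rise. Incomplete chelation is not a persuasive alternative. I would just avoid claiming that calcium has no modulatory effect on the rate, since matching 15-minute endpoints doesn't establish that.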